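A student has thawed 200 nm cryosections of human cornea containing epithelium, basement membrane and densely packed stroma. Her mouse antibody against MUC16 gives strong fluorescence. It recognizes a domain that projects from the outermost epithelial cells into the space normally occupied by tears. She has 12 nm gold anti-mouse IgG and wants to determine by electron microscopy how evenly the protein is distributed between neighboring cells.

Question 1. When can strong fluorescence be followed by very poor gold labeling despite sound reagents?

Answer. This can happen when the epitope is embedded in dense extracellular matrix, probably because gold conjugates have difficulty entering it. Such targets call for a primary, an unconjugated bridging antibody, and gold recognizing the bridge's species.

Question 2. Does the matrix in her sections create that need?

Answer. It does not, because her epitope projects from the free surface of the tissue. The basement membrane and stroma lie beneath the epithelium, and the conjugate reaches MUC16 without passing through either. The standard gold secondary is appropriate.

Question 3. What should she do at the bench?

Answer. She should refix, quench, block in 2% BSA/PBS, and incubate with primary overnight at 4°C. After washing, she should apply her gold anti-mouse at about 1:15 for two hours, wash again, and fix in 2% glutaraldehyde. She can then compare particles per length of apical membrane between cells, using a no-primary section to assess background.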